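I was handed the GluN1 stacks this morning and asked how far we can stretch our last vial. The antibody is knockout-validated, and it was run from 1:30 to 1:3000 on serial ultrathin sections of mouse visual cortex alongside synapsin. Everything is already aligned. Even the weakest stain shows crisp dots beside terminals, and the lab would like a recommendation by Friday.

Those crisp dots tell me little about how many synapses went undetected. My instinct is to dilute until background takes over and the share of dots at synapses collapses. With normalized, size-filtered detection, though, that warning may never come. Dots on and off synapses fade together, so the share can hold across a hundredfold dilution while I lose half to nearly nine-tenths of my detections.

I need a count per volume, then. I'll convert each channel with p = Φ((intensity − mean)/SD), using its own image statistics and the standard normal cumulative distribution Φ. Next I'll multiply probabilities over 0.2 × 0.2 µm, require two consecutive sections, and combine GluN1 with synapsin in a 0.6 µm adjacency window. I'll try a 0.9 cutoff, inspect a patch and lock it.

My recommendation will be the most economical dilution that keeps synapses per µm³ near the concentrated stain's value. Synapses per GluN1 punctum is what I'd use to compare replacement antibodies. The flat pattern has only thin support, so I'll graph that ratio too.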